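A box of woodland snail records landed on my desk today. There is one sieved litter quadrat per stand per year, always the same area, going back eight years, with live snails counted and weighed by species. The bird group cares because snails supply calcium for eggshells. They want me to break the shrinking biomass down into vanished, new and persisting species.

The usual noise estimate pools two years and reshuffles them at their original totals, but that carries the real shrinkage into my baseline. So I'll split each quadrat's snails randomly in two and run the breakdown between halves, in both orders. That becomes my zero-year point. I'll then follow those very halves across years, first with first and second with second, and ask whether each component moves away from that point with time. This shortcut is lightly tested and snails huddle, so I should check it against some neighbouring quadrats.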